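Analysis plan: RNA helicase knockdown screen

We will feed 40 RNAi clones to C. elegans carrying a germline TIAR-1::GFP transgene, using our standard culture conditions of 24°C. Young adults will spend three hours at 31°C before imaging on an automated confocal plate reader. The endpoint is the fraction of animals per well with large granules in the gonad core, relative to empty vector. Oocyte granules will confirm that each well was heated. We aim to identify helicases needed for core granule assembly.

Rear all screening animals at 20°C from hatching, replacing the transgene with a knock-in if it silences. Growth at 24°C nearly eliminates large core granules, leaving knockdowns almost nothing to reduce. Oocytes still respond, so the proposed quality check would pass an uninformative plate.

Accept a batch only if large core granules appear in the great majority of heated empty-vector animals and almost no unheated ones. Record the measured incubator temperature for each batch. Because evidence for this effect is narrow, first run empty-vector wells from both rearing temperatures.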